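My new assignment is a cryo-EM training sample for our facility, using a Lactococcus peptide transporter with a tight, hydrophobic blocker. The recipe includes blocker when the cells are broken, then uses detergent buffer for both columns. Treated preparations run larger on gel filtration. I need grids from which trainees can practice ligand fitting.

I should add blocker after purification, starting with two hours on ice at 100 µM, in molar excess. Even a seemingly permanent, gradient-assisted binder can be missing after drug-free columns, yet load without any gradient. Running larger establishes neither occupancy nor oligomer formation, because a host complex may have attached. I will look for one by color, gel and host-proteome mass spectrometry. Since evidence is limited and results elsewhere are mixed, I will compare pocket density with and without the late addition before anyone fits a ligand.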